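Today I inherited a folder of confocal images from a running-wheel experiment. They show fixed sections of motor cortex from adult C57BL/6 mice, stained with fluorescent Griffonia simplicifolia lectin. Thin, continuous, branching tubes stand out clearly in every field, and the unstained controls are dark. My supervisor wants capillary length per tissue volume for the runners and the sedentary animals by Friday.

Can I take the labelled tubes as endothelium? The case that would worry me is rat brain arterioles dissociated with Liberase TM and trypsin. There this lectin can label smooth muscle while missing CD31-positive endothelium, so a positive population of around 55–60% is probably muscle. Findings on that vary between labs, and anyone with such a digest should check by co-staining for CD31.

These images come from intact mouse sections. The lectin is an established endothelial label in mouse brain, and its behaviour in a rat digest gives me no reason to reinterpret them. I will do the ordinary analysis.

I will blind the filenames, sample matching cortical regions, and apply one segmentation rule throughout. After excluding large vessels and any isolated labelled cells, I will skeletonise the capillary network and divide its length by the imaged volume. A few overlays will tell me whether the tracing follows the tubes. Then I will average the fields within each mouse and compare the groups, with the animal as the unit.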